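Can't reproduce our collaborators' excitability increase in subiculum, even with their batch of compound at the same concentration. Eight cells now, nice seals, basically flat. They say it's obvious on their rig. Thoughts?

My best bet is a difference in recording conditions or cell population. Eight flat cells make bad luck unlikely for an obvious effect, so ask for their raw traces and exact protocol before patching more.

Compare temperature, holding potential, junction potential correction, external potassium and calcium, synaptic blockers and internal solution, then copy theirs. Check the stimulus too, since a shift near rheobase can vanish with strong steps, and holding the voltage constant can hide a drug that works by depolarizing cells. If they use perforated or cell-attached recording, you may be dialysing the effect away.

Subiculum also contains both bursting and regular-firing neurons, with more bursters distally, so match their location, cell type and animal age. Their baseline traces should quickly show whether you're sampling the same cells.

The third candidate is delivery, because the same batch can still precipitate or stick to tubing. Match their solvent and exposure time, dilute freshly, and use a glass reservoir with short PTFE lines.

On your next day, run their protocol and finish each cell by raising potassium by 3 mM through the drug line. No depolarization points to perfusion, although a response won't exclude compound loss. If it's a sodium channel activator, also try a fixed synaptic stimulus set to about 50% baseline spike probability, which may reveal a small threshold shift that spike counts during long steps miss. If the compound still does nothing, take your slices and solutions to their rig and swap one thing at a time.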